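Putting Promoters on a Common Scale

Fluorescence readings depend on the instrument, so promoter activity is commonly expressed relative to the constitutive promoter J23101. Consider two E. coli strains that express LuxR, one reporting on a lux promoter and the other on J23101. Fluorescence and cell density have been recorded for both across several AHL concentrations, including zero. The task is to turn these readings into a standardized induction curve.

Divide the test strain's reporter synthesis rate per cell at every concentration by a single value, the corresponding rate of the reference without AHL. Pairing identically treated cultures is unsafe because LuxR with AHL can repress J23101, raising the ratio severalfold at high doses without disturbing growth. Use the treated reference only to estimate the fraction lost, r = 1 − (treated rate/untreated rate). Pairing would exaggerate activity by 1/(1 − r). The effect has not been widely examined, so measure r in your own strain.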